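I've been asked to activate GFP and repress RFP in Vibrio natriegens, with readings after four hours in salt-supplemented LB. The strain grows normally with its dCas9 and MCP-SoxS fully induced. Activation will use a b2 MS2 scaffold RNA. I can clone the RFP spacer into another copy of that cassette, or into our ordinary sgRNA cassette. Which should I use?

Most people would worry about dCas9 toxicity, but normal growth at full induction sets that aside.

What holds my attention is that two differently built molecules would need the same binding partner. Whichever binds better can crowd out the other. I remember that rapid test strips can give fainter lines with more detector antibody, probably because it fills the sites that the capture antibody requires. My contested sites are on dCas9, and if the repressor fills them, I'll see little GFP and wrongly decide that activation works poorly in Vibrio.

In E. coli, plain sgRNA does seem to be the stronger competitor, and can suppress most activation without even having a target. That isn't consistent between labs, and I can only suspect it here.

I'll use the b2 cassette for both. Aimed downstream of a promoter, it represses in E. coli even with SoxS attached, though I must verify that at my site. I'll also induce a targetless version, which should leave GFP steady. If it doesn't, I'll turn that guide down and recheck repression.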